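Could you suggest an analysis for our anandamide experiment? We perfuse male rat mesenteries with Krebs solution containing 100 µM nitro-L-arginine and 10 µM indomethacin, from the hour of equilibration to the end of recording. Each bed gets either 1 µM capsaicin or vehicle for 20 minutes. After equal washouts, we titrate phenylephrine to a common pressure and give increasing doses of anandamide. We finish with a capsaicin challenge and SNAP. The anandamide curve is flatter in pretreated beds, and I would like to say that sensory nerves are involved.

You can compare the two groups directly. Calculate relaxation at each dose as 100 times the fall in pressure divided by the phenylephrine-induced rise. Compare the curves with a model that treats doses as repeated measurements within each bed, and report vehicle minus capsaicin with confidence intervals. Use your closing challenges to confirm that pretreatment abolished capsaicin dilation and spared the smooth muscle response to SNAP.

This kind of comparison becomes ambiguous when the dilator can work through endothelial nitric oxide. Peptide released from the nerves by capsaicin suppresses that pathway, and replacement prostanoids conceal the deficit from a routine acetylcholine check. Your buffer already blocked both nitric oxide synthase and cyclooxygenase in every bed, starting well before capsaicin. Neither pathway was available to create a difference between your groups, so you need no extra experiment to separate them.

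Provided that the closing checks are satisfactory, a reliably reduced response supports a sensory nerve contribution. Go ahead with that conclusion, and state the perfusion conditions alongside it.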